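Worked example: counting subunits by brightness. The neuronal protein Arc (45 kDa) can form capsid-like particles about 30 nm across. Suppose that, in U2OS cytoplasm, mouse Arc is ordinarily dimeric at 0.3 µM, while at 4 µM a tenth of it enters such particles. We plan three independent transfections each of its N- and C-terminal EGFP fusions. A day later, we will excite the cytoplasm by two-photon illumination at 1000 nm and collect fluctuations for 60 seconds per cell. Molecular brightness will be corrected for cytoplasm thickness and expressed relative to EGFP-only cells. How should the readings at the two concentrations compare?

Let's start with what brightness averages. Each species contributes in proportion to its share of the fluorescence, so we multiply each subunit count by the fraction of Arc in that form. Dimers alone give us 2. A 30 nm shell might hold roughly 100 to 200 subunits, so at 4 µM we get 0.9 × 2 plus 0.1 × (100 to 200), or about 12 to 22.

Could the 27 kDa EGFP prevent assembly? To erase that contrast, it would have to suppress particles almost completely, since even 1% of Arc in 150-subunit shells would give us about 3.5. Arc's termini are flexible, giving a linked tag room to sit away from the assembly contacts, and we are trying both ends. A change in assembly efficiency or particle size is plausible, but near-total failure of both fusions is much less so. A large disagreement between them would point us to a tag effect.

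Next we ask whether enough particles cross the focus in a minute. With 0.4 µM Arc in particles, we have roughly 2 to 4 nM particles, or a few tenths of a particle in a typical 0.2 fL volume. Objects this size generally remain mobile in cytoplasm, with crossing times of roughly tens to hundreds of milliseconds. That gives us tens to hundreds of passages per trace, enough to reveal a severalfold increase. We should keep those bright bursts in the analysis, because they carry the assembly signal.

So we expect a normalized brightness near 2 at 0.3 µM and roughly 10 to 20 at 4 µM, about a five- to tenfold rise for either fusion. Incomplete EGFP maturation would lower both somewhat. The higher reading is a weighted average of abundant dimers and rare, very bright particles, so it does not directly give the subunit count of either.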